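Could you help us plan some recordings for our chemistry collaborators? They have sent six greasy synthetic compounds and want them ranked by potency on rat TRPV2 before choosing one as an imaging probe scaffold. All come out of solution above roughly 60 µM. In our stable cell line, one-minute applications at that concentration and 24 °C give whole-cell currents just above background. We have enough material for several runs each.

Plan to activate the channels once with heat and then do all the dosing warm. Warming by itself adds little current. Priming by itself can leave responses so sluggish that your ranking would partly reflect how fast each compound acts.

Patch a single cell on each coverslip under calcium-free conditions. Before any compound reaches it, hold at −70 mV and raise the temperature at 5 °C/s to around 60 °C, confirming a sharp inward current near 55 °C. Then maintain 42 °C, below the heat activation threshold, and collect a steady baseline. Give 5, 15, 30, 45 and 60 µM, each until the current stops growing.

Remove the baseline and fit the +100 mV currents to I = Imax/[1 + (EC50/c)^h], where c is concentration and h describes steepness. Rank only compounds whose curves flatten, and label their potencies as apparent values after priming at 42 °C.

Support for this approach is thin and may not extend to your chemistry. Pilot one compound first, checking for plateaus, with vehicle and parental cells heated the same way.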